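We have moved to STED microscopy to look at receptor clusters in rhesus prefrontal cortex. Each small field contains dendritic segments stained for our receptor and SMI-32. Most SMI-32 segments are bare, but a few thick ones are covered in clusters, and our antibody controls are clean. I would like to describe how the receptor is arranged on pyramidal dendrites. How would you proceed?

A quick analysis could credit pyramidal cells with clusters that belong to interneurons. Thick SMI-32 dendrites can also come from large multipolar cells, and finer resolution cannot reveal their owner. Evidence on how often is sparse, so check yours. Collect wider confocal stacks and connect each segment to its soma, looking for a pyramidal body with a dominant apical trunk pointing toward the pia. Then pair the same receptor stain with neurogranin in neighboring sections. Use "pyramidal," even tentatively, only when shape and neurogranin overlap agree. Leave untraceable segments unassigned.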